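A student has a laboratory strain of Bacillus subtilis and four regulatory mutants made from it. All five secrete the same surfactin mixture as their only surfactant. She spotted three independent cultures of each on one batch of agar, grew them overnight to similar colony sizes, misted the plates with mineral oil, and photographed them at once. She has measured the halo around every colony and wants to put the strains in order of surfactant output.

Begin with how a halo forms. Surfactant leaves the colony, thins out with distance, and alters oil droplets wherever it exceeds some threshold.

In a simple model, the concentration at distance r is Q × f(r). Here Q is output, and f is a decreasing function set by how readily the molecule travels. For a threshold T, the halo width w satisfies f(w) = T / Q.

Width therefore depends on both output and chemistry. When strains make different molecules, f and T can differ, and a potent but poorly mobile surfactant may give a narrow halo. Such comparisons also need a test of how colony extracts spread on Parafilm.

These five strains secrete the same mixture on the same agar, so they share f and T. Raising Q lowers T / Q, which moves the edge outward. It follows that halo order gives output order.

The student should average each strain's widths, measured from colony edge to halo edge, and rank the means, treating differences within replicate error as ties. Twice the width need not mean twice the output, but her photographs suffice for ordering the strains.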